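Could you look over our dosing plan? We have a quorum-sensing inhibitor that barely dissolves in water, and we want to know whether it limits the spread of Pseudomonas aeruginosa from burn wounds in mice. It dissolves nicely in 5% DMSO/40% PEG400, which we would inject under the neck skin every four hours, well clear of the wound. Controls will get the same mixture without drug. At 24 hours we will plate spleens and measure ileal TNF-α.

Change the vehicle first. PEG400 at 40% stops P. aeruginosa growing, and your mixture can lower organ counts and inflammation even from a distant injection site. Your controls would be partly treated, leaving less disease for the inhibitor to prevent, and no subtraction restores that lost effect. Try 10–20% w/v aqueous sulfobutylether-β-cyclodextrin. Animal evidence is limited, so check the replacement with growth curves, then against equal-volume saline in infected mice on your schedule. Accept it only if any shift is small beside the expected drug effect, and keep both controls.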